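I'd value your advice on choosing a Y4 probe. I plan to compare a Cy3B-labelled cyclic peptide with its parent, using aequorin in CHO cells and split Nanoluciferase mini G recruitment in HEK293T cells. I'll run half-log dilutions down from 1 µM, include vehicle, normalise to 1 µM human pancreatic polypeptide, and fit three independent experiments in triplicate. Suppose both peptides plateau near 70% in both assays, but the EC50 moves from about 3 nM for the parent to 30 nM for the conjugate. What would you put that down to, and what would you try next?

Both assays report light, so absorption by Cy3B deserves a quick calculation. With an extinction coefficient of roughly 130,000 per molar per centimetre and a path of a few millimetres, 1 µM dye has an absorbance of about 0.04 at its peak near 560 nm. It absorbs far less around 460 to 470 nm, where these reporters emit, and at 30 nM the loss is negligible. Energy transfer from bound probe should also be weak, because the dye and reporters lie on opposite sides of the membrane. A tenfold shift would require heavy signal loss at intermediate concentrations that vanished at the top, which is the opposite of how absorption behaves.

A concentration error would affect both assays alike. The conjugate could adsorb to plastic, or its stock could be misassigned, but about 90% would have to be missing to explain the whole shift. That is unlikely for a purified, quantified peptide diluted with carrier protein, although smaller losses could contribute.

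The remaining explanation is a change in the interaction with Y4. Slower binding could penalise the conjugate in a transient calcium response, but the same shift in the more sustained mini G readout argues against a purely kinetic artefact. Matching submaximal plateaus, particularly in a recruitment assay with little amplification, suggest that efficacy is largely preserved.

The likeliest reading is a real, roughly tenfold loss of potency on labelling, with partial agonism retained, probably because the dye's bulk or the altered charge at the attachment site weakens binding. The next steps are to confirm the stock concentration by Cy3B absorbance and compare parent and conjugate in competition binding in the same buffer. Saturation binding, with and without excess pancreatic polypeptide, will show whether the conjugate is already a usable probe, since a 30 nM EC50 is not its Kd. If affinity is inadequate, a longer hydrophilic spacer or another attachment position is worth trying, followed by a different dye.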